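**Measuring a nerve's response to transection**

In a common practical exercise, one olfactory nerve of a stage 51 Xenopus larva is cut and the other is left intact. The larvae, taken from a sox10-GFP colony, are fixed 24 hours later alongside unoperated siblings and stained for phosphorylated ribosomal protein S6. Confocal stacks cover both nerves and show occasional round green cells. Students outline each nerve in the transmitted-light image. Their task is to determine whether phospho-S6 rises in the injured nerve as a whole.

A hurried write-up might credit any increase to ensheathing glia, although several cell populations contribute to this signal. The whole-nerve comparison itself is sound.

The green cells would cause difficulty if they were used to locate or count the glia. Even after antibody enhancement, sox10-GFP marks only a few round, unidentified cells, and vimentin is needed to see the roughly 300 fusiform cells that wrap the axon bundles. Here the outline comes from transmitted light and the question concerns the entire nerve. GFP never enters the calculation, so the standard procedure applies without an additional marker.

1. Verify that both sides were imaged through their full depth, at identical settings and without saturation. Otherwise, their intensities cannot be compared.
2. Use outlines that cover comparable stretches of nerve, and crop out the olfactory bulb. Its neurons stain whether or not the nerve was cut.
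3. Measure background in a nearby unlabeled region and subtract it from the phospho-S6 channel.
4. Sum the remaining signal within each nerve across all planes.
5. For each larva, calculate **response = summed signal in the cut nerve ÷ summed signal in the intact nerve**.
6. Calculate the corresponding ratio between sides in the unoperated siblings. It should lie near 1.
7. Plot every animal's ratio and describe the outcome as a response of the whole nerve.

Expect a variable, severalfold rise at one day, fading toward baseline by two days. Fixation times must therefore match across the class. Experience with this preparation is not uniform among laboratories, so confirm the labeling pattern and timing in a few local animals before relying on these expectations.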